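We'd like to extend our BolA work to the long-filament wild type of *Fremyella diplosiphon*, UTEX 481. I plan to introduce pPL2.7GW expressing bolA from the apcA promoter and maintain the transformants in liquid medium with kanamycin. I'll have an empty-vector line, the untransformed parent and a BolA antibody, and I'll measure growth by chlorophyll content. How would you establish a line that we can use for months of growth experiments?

Most people would begin with the usual kanamycin dose and trust the first flask that turns dense. With this plasmid, that could cost you the line. It makes SF33 and ΔrcaE lyse at ordinary doses, and ΔrcaE can look healthy for a few subcultures beforehand. Those hosts need 3.5 and 6 µg/ml, respectively. Neither figure is established for UTEX 481, so anticipate similar trouble and find its own dose.

1. Prepare twofold kanamycin dilutions from your usual concentration down to 1/32 of it. Starting at 50 µg/ml, that gives 50, 25, 12.5, 6.25, 3.13 and 1.56 µg/ml.

2. Inoculate the bolA line, the empty-vector line and the parent at every concentration, using similar amounts of biomass.

3. Carry the whole series through several subcultures, keeping each culture at its assigned dose. This matters most, because a single passage can make a lethal dose look safe.

4. Whenever you transfer, measure chlorophyll and pellet a separate sample. A blue or pink supernatant is a practical sign that cells have broken and spilled their phycobiliproteins.

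5. Immunoblot the surviving bolA cultures against the empty-vector line after the last passage. Growth alone doesn't show that they still overexpress.

If the bolA line lyses where the vector line grows, the dose is a problem. That pattern won't tell you whether the cells die from too much BolA or from weakened resistance, and you can choose a dose without resolving it.

Keep the usual concentration if the line stays healthy and overexpresses there throughout. Otherwise, adopt a lower one that supports growth and overexpression while suppressing the parent. If no concentration does all three, use a tolerated dose and monitor plasmid retention, or rebuild the construct.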